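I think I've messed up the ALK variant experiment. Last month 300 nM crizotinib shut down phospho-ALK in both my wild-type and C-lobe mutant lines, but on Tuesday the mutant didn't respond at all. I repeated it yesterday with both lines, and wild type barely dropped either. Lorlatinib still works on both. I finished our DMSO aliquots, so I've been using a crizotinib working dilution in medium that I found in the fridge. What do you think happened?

The crizotinib from the fridge has most likely lost potency. It is poorly soluble at neutral pH and can precipitate, stick to plastic or deteriorate during storage in medium, and that tube may never have held the concentration you expected. Wild type failing too points to the drug, while lorlatinib working shows that your cells and readout are fine.

Discard the dilution and make a 10 mM DMSO stock from powder (5 mM if it dissolves reluctantly), or borrow a trusted aliquot. Dilute into warm medium just before use, and treat both lines for two hours, or your usual time, with matched DMSO:

- Run vehicle alone to set the baseline.
- Test fresh crizotinib at 30, 100, 300 and 1,000 nM to catch any real shift in sensitivity.
- Include your usual lorlatinib dose as the positive control.

Blot for phospho-ALK and total ALK. I expect 300 nM will work again in both. If neither responds, check the stock calculation and try another lot. If only the mutant stays resistant, thaw an early vial and sequence its ALK kinase domain.

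Exclude both recent runs, and repeat anything else dosed from that tube. There is no reason to doubt last month's result. Freeze the new stock in single-use aliquots, and you should only have lost about a week.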